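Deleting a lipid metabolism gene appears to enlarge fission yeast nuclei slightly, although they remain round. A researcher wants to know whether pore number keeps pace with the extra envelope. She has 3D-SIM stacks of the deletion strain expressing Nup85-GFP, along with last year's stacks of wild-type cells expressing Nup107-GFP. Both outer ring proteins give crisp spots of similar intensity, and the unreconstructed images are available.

Image a Nup85-GFP wild type beside the deletion in every experiment, and express mutant density relative to that control. The reason follows from how pores become counts.

1. A nucleus with area A and pore density ρ holds ρA pores. Pore number rises through interphase, so compare cells at the same stage.

2. The observed count is approximately N = ρA × m × e × f, where m reflects the marker, e the experiment and f the fraction resolved. Comparing the existing stacks confounds ρ with m and e. Similar intensity and shared outer ring membership do not make m equal. Its cause is unknown and the evidence rests on few replicates from one pipeline, so measure the Nup85-GFP baseline in independent cultures beside the Nup107-GFP wild type.

3. Each spot spreads over many voxels. To obtain N, take the brightest voxel, blank a surrounding spheroid, and continue until reaching 25% of the nuclear maximum. Begin with a spheroid 320 nm across and 625 nm deep, verify by eye, and then hold the settings constant.

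4. Spots lie on the envelope, so their convex hull estimates A for unlobed nuclei. Remove up to 10% as strays if that raises the share on the hull. Then D = N/A = ρmef.

5. Identically tagged cells imaged together should share m and e, giving R = D/mean(D_control) ≈ (ρ/ρ_control) × (f/f_control). This cancellation is the essential step. Report R across replicates, and use R when confirming with another marker.

6. Crowding lowers f, to around 0.7–0.9 for random pores at 4–7 per square micrometer. Estimate it from simulated nuclei with known counts and matching blur and noise. N/f still contains m, so quote it with the marker's name.

7. Clustering lowers f beyond what random simulations predict. Check background-subtracted total nuclear fluorescence per area in unreconstructed images, since an unchanged value with fewer spots may mean clustering. To see whether the two markers find the same pores, label both in one strain and pair spots within 250 nm.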